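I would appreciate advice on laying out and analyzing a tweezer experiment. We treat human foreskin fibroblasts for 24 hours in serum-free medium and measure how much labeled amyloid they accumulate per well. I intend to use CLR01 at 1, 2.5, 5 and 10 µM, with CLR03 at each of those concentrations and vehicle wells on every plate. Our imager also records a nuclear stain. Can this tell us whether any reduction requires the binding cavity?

Yes, and you should keep CLR03 paired with every dose as planned.

Full pairing becomes misleading when the control injures cells at concentrations that the active compound leaves unharmed. The control wells then lose signal, and CLR01 looks less specific than it is. For these fibroblasts after a day without serum, that concern begins above about 17 µM CLR03. Your series ends at 10 µM, inside the range expected to be tolerated for both compounds, so you need neither separate dose ranges nor a different reference for your top dose.

1. Seed all wells at the same density, and spread the treatments across the plate so that position is not confounded with dose.
2. Prepare both compounds at 1, 2.5, 5 and 10 µM, keeping the final amount of vehicle identical throughout.
3. Include at least three wells per condition, along with wells lacking labeled amyloid to measure background.
4. Treat for 24 hours in your serum-free medium, then wash and image every well with the same settings.
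5. Look over the nuclear counts as routine quality control. The tolerance estimate comes from limited data, and these counts give you a check on your own cultures at no extra cost.
6. Subtract background and express each signal as a fraction of the vehicle mean on its plate.
7. At each concentration, calculate percent inhibition relative to the control as 100 × (1 − CLR01 signal / CLR03 signal), and plot both compounds' curves.
8. Repeat on separate days with independent cultures, and use those repeats to estimate uncertainty.

If accumulation declines with CLR01 while CLR03 stays near vehicle, you have evidence that the effect requires the cavity. If both reduce it equally in healthy cells, the effect probably comes from something the two molecules share. You can read all four dose pairs in this ordinary way.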